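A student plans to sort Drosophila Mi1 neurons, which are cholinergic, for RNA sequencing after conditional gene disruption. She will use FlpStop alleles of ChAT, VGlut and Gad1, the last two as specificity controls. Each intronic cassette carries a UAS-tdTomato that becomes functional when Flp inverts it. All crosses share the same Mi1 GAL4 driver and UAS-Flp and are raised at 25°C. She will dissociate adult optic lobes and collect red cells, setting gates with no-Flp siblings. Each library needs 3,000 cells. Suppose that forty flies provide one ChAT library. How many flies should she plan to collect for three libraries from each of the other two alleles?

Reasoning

Straight scaling gives 120 flies per allele, or 240 for the two controls. That assumes an Mi1 neuron is equally likely to turn detectably red whichever gene holds the cassette.

The driver, Flp source and temperature are shared, so those shouldn't separate the crosses. Losing VGlut or Gad1 is unlikely to kill a cholinergic neuron. And because tdTomato has its own UAS, it doesn't need the host gene's promoter, which at first makes equal yields look reasonable.

But the reporter sits at a different genomic site in each line. ChAT is active in Mi1, so its chromatin should be accessible. VGlut and Gad1 should be largely off in these cells, and may be packaged in repressive chromatin. That could hinder Flp reaching the cassette, GAL4 driving the reporter after inversion, or both. The very thing that makes these genes attractive controls could therefore leave their cells dim or unlabelled. No-Flp siblings establish the background, but cannot tell her how many Mi1 cells she is missing.

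Would extra flies solve it? If half as many cells turn red, she needs 240 per allele, and if a tenth do, she needs 1,200. If labelling is nearly absent, no practical collection will work. The few red cells might also be an unrepresentative subset, which matters for sequencing.

I think a substantial shortfall is a real risk, though I can't infer its size, and the two alleles may differ. She should treat 120 each as a best case and hold off on the bulk collection until she has imaged a few optic lobes from each cross alongside ChAT, using native tdTomato fluorescence and identical settings. The number to collect per allele is then roughly 120 divided by its count of clearly red Mi1 cells as a fraction of the ChAT count. If that fraction is tiny, she should sort all three genotypes on an independent Mi1 label instead.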